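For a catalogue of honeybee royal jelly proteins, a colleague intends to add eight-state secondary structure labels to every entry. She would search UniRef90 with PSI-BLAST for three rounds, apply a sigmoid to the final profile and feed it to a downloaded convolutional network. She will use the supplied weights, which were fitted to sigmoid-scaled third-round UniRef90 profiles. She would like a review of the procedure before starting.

The customary third-round profile with a sigmoid has a drawback when inputs are being chosen for training, because it can sacrifice accuracy. A profile scores each amino acid at each position using related sequences. The eight-state network SecNet does almost two percentage points better when trained on the first and second profiles together than on the third alone, and about half a point better on raw log-odds scores than on sigmoid ones. Experience is mixed across labs, so someone training a model should try those 40 raw columns against the customary input on their own validation proteins.

Our colleague, however, is using finished weights, and they were learned from third-round sigmoid profiles. Inputs at prediction time must match the ones used in training. Two stacked profiles would have the wrong number of columns, while raw scores would arrive on a scale that the network was never fitted to read.

Her procedure is right as written. She should run the three rounds, apply the sigmoid and label the catalogue.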